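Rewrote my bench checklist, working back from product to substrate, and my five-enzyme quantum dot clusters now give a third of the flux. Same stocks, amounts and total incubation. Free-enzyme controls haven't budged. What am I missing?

You have probably reversed the order in which the enzymes meet the dots. If you pipette down the new checklist, the last enzyme in the pathway now goes on first. His-tagged enzymes bind quickly and rearrange slowly, and multimeric ones bridge dots into clusters, so order probably decides which become neighbors. An upstream or rate-limiting enzyme may also be left in solution. Pathway order tends to give the most flux, premixing less and reverse order least, but this varies between systems, so check it in yours. Free enzymes have no surface to compete for, so those controls wouldn't change.

Make three preparations side by side, ideally in triplicate: pathway order (presumably your old one), the new order, and all five enzymes premixed before adding the dots. For the first two, start with buffer and dots and add the enzymes about 10 minutes apart. Keep the mixing and final incubation identical. If pathway order restores flux, keep it. If the premix does as well, use that, since it is easier to reproduce. Adding a fifth of the dots before each enzyme, in pathway order, may raise flux further by supplying fresh surface.

If the two orders perform alike, check whether the rewrite moved the dots or the buffer. Adding dots to concentrated stocks before dilution can aggregate them. Also check that the last enzyme still gets as long to bind, which can change even when total incubation doesn't.

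Should flux stay low, separate the clusters and assay the unbound fraction for each enzyme. Add fresh dots just before whichever is being excluded, or try 1.5 to 2 times as many dots. Number the additions on the checklist so that the sequence survives the next rewrite.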